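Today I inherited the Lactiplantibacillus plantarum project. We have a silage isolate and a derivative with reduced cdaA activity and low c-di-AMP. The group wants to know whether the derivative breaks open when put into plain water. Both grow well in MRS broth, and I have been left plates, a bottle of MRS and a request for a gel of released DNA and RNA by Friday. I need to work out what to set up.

A quick gel from MRS cultures could make me call this strain stable when it is merely protected. In low-c-di-AMP Lactococcus lactis, growth in glucose-M17, heart infusion or added NaCl can suppress later lysis in water, while unsalted glucose-yeast extract (GY) exposes it. Washing won't remove that history. Turgor is the likely explanation, though unproven, and I don't know whether MRS or this species behaves similarly. My first gel therefore has to compare final growth media.

1. I'll keep plates and starters in MRS at 30°C.
2. I'll make a liter of GY from 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4, leaving out NaCl.
3. I'll inoculate both strains at 1:100 into GY and into MRS. Additional mutant tubes of GY will get 0.05, 0.1, 0.15 or 0.2 M NaCl, solely to test rescue. If the mutant needs salt to grow at all, both strains get the minimum that works.
4. At roughly OD600 0.5, I'll collect 1.5 mL at 12,000 × g for 3 minutes.
5. I'll wash once with 0.1 M K2HPO4 (adjusted to pH 6.5 with phosphoric acid) containing 10 mM MgSO4, and once with that buffer diluted tenfold, using 1-minute spins and keeping the liquid.
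6. I'll take each pellet up in 100 µL pure water, spin within a minute at 17,000 × g for 3 minutes, and run 20 µL of supernatant on agarose.

If the mutant gives heavier DNA and rRNA bands than its parent after GY, and salt weakens them, I'll report fragility that depends on growth conditions, without a fold value. Blank lanes would send me to the washes to look for premature lysis, and then to another medium. Whatever I say on Friday must name the broth the cells came from.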